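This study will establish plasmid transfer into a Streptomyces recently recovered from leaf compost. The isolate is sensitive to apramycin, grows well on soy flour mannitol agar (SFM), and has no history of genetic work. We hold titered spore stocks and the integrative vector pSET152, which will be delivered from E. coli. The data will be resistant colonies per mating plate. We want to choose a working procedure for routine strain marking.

The primary comparison will be mating medium, because an SFM-only design could return nothing but zeros despite healthy growth. Every mating will also run on casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7). Both media will contain 10 mM MgCl₂. Support for this choice is narrow, so no winner is assumed.

The secondary factor will be donor: ET12567/pUZ8002 against methylating S17-1, which can be an order of magnitude better in a recipient that accepts methylated DNA. Each combination will receive 10⁷ and 10⁸ spores separately. Plasmid-free donor controls on each medium must yield no resistant colonies.

Final counts will be taken no earlier than day ten. Appearance will not justify exclusion, since added magnesium can leave exconjugants creamy, shiny and sporeless. Such colonies will be restreaked under selection without added magnesium or calcium. Integration will be verified by PCR for both junctions and loss of the empty attachment site.

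We will report counts and frequency (exconjugants divided by recipient colony-forming units). Counts will determine our choice, because smaller inocula can raise frequency while delivering fewer clones.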